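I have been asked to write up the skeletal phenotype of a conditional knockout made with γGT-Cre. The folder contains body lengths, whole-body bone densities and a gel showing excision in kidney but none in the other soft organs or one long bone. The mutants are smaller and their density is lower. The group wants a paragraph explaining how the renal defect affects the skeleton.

I nearly let that long bone stand for the whole skeleton, which would have been a mistake. This driver can recombine in spine while long bone tests negative, and both my readouts include the spine. Its embryonic origins differ from the limb's, and even fleeting Cre activity leaves permanent deletion.

So I need excision PCR on vertebrae and cord from several animals, deformed ones included, with ear as the germline check. I also need tail scores from birth and spinal radiographs of every animal, summarized by genotype. Wedging or fusion could explain shortness and distort density.

If the spine is positive, I will describe both readouts as potentially confounded and build any systemic argument on undeleted limb bones, minerals and hormones. Reporter mapping, gene expression and an adult-induced tubule driver would help separate the causes, which may coexist.

I shouldn't presume the answer, as the precedent involves one gene and unidentified cells. Until the spine is tested, my paragraph will name the sampled tissues and say that axial deletion is unexcluded.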